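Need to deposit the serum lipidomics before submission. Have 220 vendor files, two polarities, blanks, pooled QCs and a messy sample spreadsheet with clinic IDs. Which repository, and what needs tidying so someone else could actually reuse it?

I'd use MetaboLights, which takes raw files, blanks and QCs and offers private reviewer access. Metabolomics Workbench is equally good and the natural choice for NIH-funded work. Start now, as validation and curation can take weeks.

First confirm that consent and ethics approval allow public sharing. If they don't cover the clinical variables, keep those under controlled access. Replace clinic IDs with random study codes, store the key at your institution, remove dates and band ages. IDs also hide in file headers and acquisition paths, so renaming isn't enough. If the vendor files can't be cleaned, ask about depositing scrubbed mzML only.

Rebuild the spreadsheet as one sheet with a row per sample, covering subject code, group, permitted covariates, fasting status and storage. Add another with a row per file, giving sample code, sample type, polarity, batch and injection order. Check that all 220 files match exactly, and flag exclusions and reinjections.

Upload vendor files plus centroided mzML from msconvert, with one assay per polarity. Include raw and normalized tables with m/z, retention time, adduct, units and identification confidence, using LIPID MAPS shorthand only to the detail your spectra support. Describe extraction, internal standards, LC-MS settings, QC pooling, software versions and what missing values mean.

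Before release, have a colleague trace one plotted lipid back to its raw file using only the deposit.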